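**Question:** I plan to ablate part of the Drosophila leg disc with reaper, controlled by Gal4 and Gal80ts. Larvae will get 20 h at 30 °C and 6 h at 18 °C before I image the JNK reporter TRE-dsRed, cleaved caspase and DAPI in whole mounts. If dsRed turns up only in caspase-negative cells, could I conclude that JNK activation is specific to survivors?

**Best answer:** You would be interpreting the absence of an expressed label in cells whose condition has changed drastically. Cells that are shutting down can lose a label regardless of their history. In larvae kept from pupating, dormant neural stem cell clones lose their lineage fluorescence, possibly as transcription falls, although another stain shows they are still there.

Your dying cells might similarly have activated JNK and then gone dark, creating false specificity. That happens with hid and puc-lacZ in wing discs. A 16 h pulse plus recovery depletes the reporter in dying cells, probably through apoptosis, whereas 6 h plus 6 h of recovery labels both populations. Without recovery, the short pulse shows little induction.

For your tissue and reporter this is only a suspicion, but test it before claiming specificity. Add a pulse of about 6 h, and fix after 0, 6, 12 and 24 h of recovery, with shifted controls lacking reaper. If the long schedule conceals a response, caspase-positive cells should show dsRed somewhere in that series. Use that time for your map.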